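Staining donor cells with MitoTracker is meant to reveal mitochondria passing into other cells. I read that washed donors go on releasing dye, which colours the recipients' own mitochondria and inflates apparent transfer. What I take from this is that a marker can arrive without its supposed cargo.

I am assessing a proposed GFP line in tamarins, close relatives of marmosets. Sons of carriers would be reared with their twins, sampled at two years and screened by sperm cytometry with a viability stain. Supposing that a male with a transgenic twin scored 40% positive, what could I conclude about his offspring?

I would be inferring cargo from marker too, and any borrowed marker would inflate my estimate. GFP is my dye, the transgene my mitochondrion, and sperm my recipients. Tamarin twins share fetal blood, so the sibling's immune cells are conceivable donors. Unlike stained cells, they would keep making label, so washout is no remedy. I might promise transgenic young from a non-carrier.

Sparse marmoset evidence says that such males can have substantially fluorescent but PCR-negative sperm, by an unknown route. In tamarins I can only suspect it. Before predicting anything, I need PCR on sperm and on skin fibroblasts depleted of blood cells by freezing, thawing and at least five days' reculture. If both are negative and the host-gene control amplifies, I should expect no transmission.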